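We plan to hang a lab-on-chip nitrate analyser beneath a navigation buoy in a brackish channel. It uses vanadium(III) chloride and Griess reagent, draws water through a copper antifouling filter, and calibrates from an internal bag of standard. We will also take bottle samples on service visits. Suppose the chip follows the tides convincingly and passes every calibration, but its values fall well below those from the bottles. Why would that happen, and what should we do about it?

Look first at the filter. In estuarine water, a copper intake filter costs a Griess analyser between a fifth and most of its nitrate signal while leaving the tidal pattern recognisable. The field evidence comes from one estuarine system, but with vanadium reduction a few micromolar copper interferes even in clean standards. Your calibration would pass because the bagged standard never touches the filter.

The chemistry behind the loss is unsettled. Vanadium may convert dissolved copper to Cu(I), which could destroy the diazonium intermediate before it forms the dye. Copper probably also hampers nitrate reduction by vanadium. You would take the same steps in either case.

1. Replace the filter with a 0.45 µm polyethersulfone syringe filter. To be cautious, make the holder and guard plastic too.
2. Try changing the filter at each service visit, and watch whether that controls fouling without the copper.
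3. Flag anything already recorded through copper. Do not rescale it by a single factor, because the loss varies and tends to grow with salinity.

If some copper part has to stay, test it as follows.

1. Collect channel water at high and low tide, and use it straight away.
2. Run each water through a plastic intake, the intake with the copper part, and plastic again. Use triplicates and the standing times planned for the buoy.
3. Compare the first plastic result with an independent, copper-free analysis. Service the analyser if they disagree.
4. If the copper result falls below the first plastic result by more than replicate scatter, remove the part and recheck nitrate recovery. Such a drop reveals a bias but does not tell you which reaction is responsible.
5. If everything agrees, keep the part provisionally and continue comparing against bottles filled away from the intake.

Unless the buoy requires that part, deploy with an entirely plastic intake.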